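The enzyme ApaI produces no DNA fingerprint from certain *Listeria innocua* clones, perhaps because methylation protects them. If a factory survey accepts only isolates with that fingerprint, it overlooks those clones however many years they have lived there.

Similarly, a peptide search restricted to two missed enzyme cuts overlooks the long fragments left by a rushed digestion, however good their spectra. In each case, the definition of an acceptable result is narrower than reality.

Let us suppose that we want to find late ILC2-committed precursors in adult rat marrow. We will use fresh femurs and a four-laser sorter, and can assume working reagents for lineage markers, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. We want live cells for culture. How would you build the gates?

We must define a population before examining it, and anything we wrongly make obligatory will exclude its own counterexamples. Requiring the classic progenitor marker α4β7 could be our ApaI fingerprint or two-cut limit. We might announce that rats lack a stage that we had sent to waste.

For rats, that is only a suspicion. In mouse marrow, though, α4β7 wanes as IL17RB appears, and IL18Rα stays until ST2 is already present. So begin with Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells and impose no α4β7 requirement. Record each cell's α4β7 as you sort, then test dim and bright cells in clonal cultures for ILC2-restricted progeny.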